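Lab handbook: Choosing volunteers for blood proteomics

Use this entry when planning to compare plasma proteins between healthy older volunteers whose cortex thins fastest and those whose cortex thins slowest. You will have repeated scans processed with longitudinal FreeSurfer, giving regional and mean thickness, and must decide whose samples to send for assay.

1. Pick the thickness measure your hypothesis concerns, because the whole-cortex mean ranks people's thinning scarcely better than a typical region.
2. Calculate reliability, S/(S + E/T), because noisy slopes mix up the groups. S is slope variance, from percent-per-year slopes in comparable long follow-up. E is half the variance of separate-day percentage rescan differences. T sums the squared deviations of scan years from their mean.
3. Send samples from volunteers followed for six to eight years, because reliability then averages 0.7 to 0.8, against roughly 0.25 at two years.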